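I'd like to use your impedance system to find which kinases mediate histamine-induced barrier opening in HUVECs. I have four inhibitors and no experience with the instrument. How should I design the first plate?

Use the first plate to test each inhibitor at three concentrations, with and without histamine, alongside a histamine dose response. Assuming 96 wells, the inhibitors take 72 in triplicate. Use six each for vehicle alone and vehicle plus 10 µM histamine, nine for histamine at 1, 3 and 100 µM, and three for cell-free blanks. With smaller arrays, establish the histamine response first, then test one inhibitor per run.

Check your inhibitors' known off-targets at these concentrations, since one shared off-target can make several kinases look necessary. If you can, start with two kinases and two chemically unrelated inhibitors for each, leaving the rest for a second plate.

Coat with fibronectin or gelatin, take a medium-only background reading, and seed low-passage HUVECs at about 60,000 to 100,000 per cm². Let them settle for 30 minutes at room temperature for even coverage, then record for two to three days until the signal plateaus. If your model offers a choice of frequencies, follow resistance near 4 kHz, which is sensitive to junctional changes. Otherwise, use its standard impedance readout.

On the day, change the medium and allow at least two hours for a stable baseline. Add inhibitors for 30 to 60 minutes at roughly 0.3, 1 and 3 times their usual cellular concentrations, with DMSO matched at 0.1%. Then add histamine to 10 µM and record for an hour, every 30 seconds or faster if possible. Expect a drop within minutes, followed by recovery. Add everything as prewarmed 10-fold stocks without touching the electrodes, because cooling and medium exchange can mimic a response.

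Normalise each well to its value just before histamine, subtract the matching no-histamine trace, and compare the maximum drop and area of the dip. Check raw traces too, since an inhibitor that lowers the baseline can look falsely protective. If histamine barely works, check confluence and try fresh stock at 100 µM.

Repeat hits in three independent experiments, adding 1 µM mepyramine as a blocking control. Confirm each with an unrelated inhibitor or siRNA before naming the kinase, and block any shared off-target directly. If a second inhibitor suppresses substrate phosphorylation but the barrier still opens, the first hit was probably off-target, however reproducible.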